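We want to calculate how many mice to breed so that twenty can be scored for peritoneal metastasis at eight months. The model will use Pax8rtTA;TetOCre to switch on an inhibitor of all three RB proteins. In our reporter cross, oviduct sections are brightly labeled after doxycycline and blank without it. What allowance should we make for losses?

The number needed is N = 20/s, where s is the fraction still available at eight months. Any organ can lower s, so oviduct sections cannot determine it.

Suppose a fraction f of a tissue's n cells recombines without induction. Daughter cells inherit the change, so at net growth rate r, mutant cells number roughly f × n × exp(rt) at time t. A neutral reporter reveals f, while the cancer allele changes r. You must therefore inspect tissues where r could be large, regardless of promoter expression.

Thymic epithelium satisfies both conditions. This driver recombines there without doxycycline, and RB family inhibition causes growth that can fatally restrict breathing within about two months. Then s approaches zero, and no practical N suffices.

Evidence for the leak is limited, so measure it. Stain thymus sections from six treated and six never-treated reporters for keratin, and calculate labeled epithelial cells divided by all epithelial cells. If labeling appears, estimate s by piloting the real genotype with and without doxycycline, watching breathing and comparing thymus weight and histology with Cre-negative littermates. If overgrowth follows, validate another driver before breeding.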